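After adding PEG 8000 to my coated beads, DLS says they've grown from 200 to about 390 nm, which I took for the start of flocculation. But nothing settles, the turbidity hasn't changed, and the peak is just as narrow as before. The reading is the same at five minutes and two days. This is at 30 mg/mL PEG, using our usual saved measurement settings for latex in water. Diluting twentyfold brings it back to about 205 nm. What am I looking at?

You're almost certainly looking at the viscosity of the PEG solution, and your beads are still about 200 nm. DLS measures diffusion and converts it to size using the viscosity you supply. Your saved settings assume water, but 30 mg/mL PEG 8000 is roughly twice as viscous, so the beads move half as fast and are reported as twice as large.

Everything else fits. Flocculation would normally broaden the peak, change the turbidity or develop with time. Dilution alone wouldn't settle it, since depletion flocs also come apart, but the remaining 1.5 mg/mL should raise the viscosity by about 3%, which matches your 205 nm.

To confirm it and correct your data:

- Measure the viscosity of bead-free PEG in the same buffer at your DLS temperature. A capillary or rolling-ball viscometer is ideal. At 25 °C, about 1.7 mPa·s against water's 0.89 would explain the whole shift.
- Multiply each reported size by the assumed viscosity divided by the true one. There's no need to rerun the samples.
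- Save a separate dispersant setting for each PEG concentration. The refractive index also rises, but only by about 0.004 here, which hardly matters.

Without a viscometer, use published values for PEG 8000, or run a size standard that stays dispersed in PEG and see whether it swells by the same factor. Avoid calculating the viscosity from your own beads, since that assumes the answer. If the corrected size is still clearly above 200 nm, consider a few small reversible clusters, which should become less evident when you lower the bead concentration at fixed PEG.

If you want to find real flocculation, go up in PEG concentration or use a longer chain, and look for a corrected size that climbs with time, rising polydispersity and clusters under the microscope. If your coating is grafted PEG, it can mask the short-ranged attraction from PEG 8000, so you may need around 100 mg/mL. The threshold depends on the beads, so screen up to about 150 mg/mL and watch for sediment too. Measure those samples undiluted, or dilute them in matching PEG solution, so that you don't undo the flocs before seeing them.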